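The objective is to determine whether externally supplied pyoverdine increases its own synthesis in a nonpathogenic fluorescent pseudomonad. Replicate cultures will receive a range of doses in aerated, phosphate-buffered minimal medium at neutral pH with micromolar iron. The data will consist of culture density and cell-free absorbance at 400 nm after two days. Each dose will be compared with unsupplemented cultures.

**Primary contrast.** Induction will be assessed in medium containing 2 µM ferrous sulfate, dissolved and filtered immediately before use. Pyoverdine, at zero or 1 to 10 µM, will be added beforehand to capture iron ahead of precipitation. No synthetic chelator will be included.

**Rationale.** The salt can determine the sign of the effect. Fresh Fe(II) can keep controls repressed throughout incubation, whereas equimolar ferric chloride can leave them strongly induced. Against that high baseline, iron delivery by pyoverdine resembles inhibition. Parallel ferric cultures will therefore never be pooled with ferrous cultures.

**Outcome.** Net synthesis in µM equals A400/0.019 minus the added concentration, at a 1 cm path.

**Validity.** Generality beyond one strain and medium is uncertain. Ferrous controls must grow with negligible synthesis, or the assay will be repeated at the lowest repressing iron concentration.

**Interpretation.** Stimulation by 1 µM pyoverdine will count against sequestration if the remaining 1 µM iron represses by itself. We will not infer that iron stayed ferrous or that a receptor mechanism is proven.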